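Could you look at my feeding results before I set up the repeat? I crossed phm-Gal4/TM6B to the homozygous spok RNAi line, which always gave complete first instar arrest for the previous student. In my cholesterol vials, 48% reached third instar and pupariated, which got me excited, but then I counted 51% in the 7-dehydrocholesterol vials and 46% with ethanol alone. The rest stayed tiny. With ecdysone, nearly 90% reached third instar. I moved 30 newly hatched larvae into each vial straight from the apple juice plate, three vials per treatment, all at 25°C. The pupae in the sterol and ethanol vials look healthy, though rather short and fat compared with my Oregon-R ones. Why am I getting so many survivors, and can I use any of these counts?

Your survivors are almost certainly the TM6B siblings. Half the progeny of that cross inherit the balancer instead of phm-Gal4, so they have no knockdown and develop normally. TM6B usually carries Tubby, which explains the short, fat pupae, and 46 to 51% is just what you would expect if all the true knockdown larvae arrested. The RNAi seems to be working as it did before.

Check the vials you still have by scoring every pupa as Tubby or normal length. I expect all those on ethanol and sterols to be Tubby, and the adults should show the extra shoulder bristles of Humeral. If you find more than the odd normal-length pupa on ethanol, check the stocks and whether the mothers were virgins.

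The counts are useful as a pilot. Neither sterol shows any rescue, as expected, because Spookier acts downstream of 7-dehydrocholesterol. Ecdysone does appear to rescue: if half the larvae were siblings, 90% overall implies that roughly 80% of the knockdowns reached third instar. That is only an estimate, because you don't know how many of each genotype went into each vial, so use the repeat for publishable numbers.

Tubby is unreliable in newly hatched larvae, so rebalance the driver over a fluorescent balancer, such as TM3 with Act-GFP, and pick nonfluorescent larvae from the plate. Keep 30 per vial and 25°C, use at least three vials per diet from independent collections, and include the driver crossed to your RNAi background strain as a control. Adding nvd RNAi would show that your 7-dehydrocholesterol is active, which matters because it oxidizes easily.

If you want to repeat straight away, keep the present cross, transfer 60 larvae per treatment replicate, and score Tubby and non-Tubby separately at third instar and pupariation. The Tubby count then gives you an estimate of how many knockdowns you started with.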